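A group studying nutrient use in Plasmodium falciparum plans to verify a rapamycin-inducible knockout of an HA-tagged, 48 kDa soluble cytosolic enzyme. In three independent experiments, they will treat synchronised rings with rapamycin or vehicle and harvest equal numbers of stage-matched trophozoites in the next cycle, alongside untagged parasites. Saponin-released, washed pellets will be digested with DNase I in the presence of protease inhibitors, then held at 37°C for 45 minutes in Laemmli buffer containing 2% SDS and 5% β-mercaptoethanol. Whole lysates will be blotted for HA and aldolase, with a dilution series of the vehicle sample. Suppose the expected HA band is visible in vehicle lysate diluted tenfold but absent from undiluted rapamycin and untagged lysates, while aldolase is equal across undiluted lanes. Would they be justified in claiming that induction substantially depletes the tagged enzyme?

A missing band means depletion only if the protein would have been seen had it been there, so I am looking for a way the rapamycin sample could lose its signal while the vehicle sample kept it. Could the enzyme disappear during 45 minutes at 37°C? Parasite lysates contain proteases, but inhibitors are present from the DNase step, and 2% SDS with reducing agent unfolds most proteins without boiling. A soluble 48 kDa enzyme should dissolve readily in it. More directly, vehicle lysate goes through the same incubation and retains enough HA signal to survive tenfold dilution, while equal aldolase argues against general degradation after rapamycin.

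The knockout might also make the parasites sick, leaving fewer, younger or leakier cells at harvest. Equal numbers of stage-matched trophozoites deal with the first two possibilities. Saponin opens the red cell and vacuolar membranes while largely sparing the parasite's own, and if induced parasites had leaked their cytosol during washing, I would expect aldolase to fall too. It does not. The band's identity is also secure, since it has the expected size and is missing from untagged parasites.

That leaves the question of how much enzyme an empty lane could hide. The dilution series answers it on the blot itself. One tenth of the vehicle signal is detectable, so the undiluted rapamycin sample should contain less than about one tenth as much tagged protein. I would treat that limit as approximate, because a diluted lysate may transfer a little differently and an abundant loading control can conceal modest loading differences. Neither plausibly accounts for a tenfold gap between counted samples in three independent experiments. A few unexcised parasites or some residual protein could remain, but the claim allows for that.

I am confident they would be justified, with the protocol as it stands. They can report that induction substantially depletes the tagged enzyme, by roughly 90% or more, in trophozoites of the following cycle.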